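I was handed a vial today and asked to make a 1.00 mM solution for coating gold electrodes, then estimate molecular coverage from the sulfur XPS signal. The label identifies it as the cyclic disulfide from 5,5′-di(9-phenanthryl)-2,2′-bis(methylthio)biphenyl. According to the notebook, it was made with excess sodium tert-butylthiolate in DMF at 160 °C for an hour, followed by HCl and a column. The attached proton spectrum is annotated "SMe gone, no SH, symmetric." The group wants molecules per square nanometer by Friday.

My coverage calculation divides sulfur atoms per unit area by sulfurs per molecule, and nobody has measured that divisor. With this 2,2′ arrangement, such hot thiolate can drive out one sulfur and leave mainly the dibenzothiophene. All three annotations fit that compound too, so I should regard it as the front-runner.

If it is in the vial, the label overstates the molar mass by 32, putting my concentration off by about 6%. Much worse, dividing by two would halve the calculated coverage, and there would be no disulfide to form the intended thiolate anchors. I need the identity before I coat anything.

First, I will submit a sample for high-resolution MS with soft ionization. The precursor's neutral mass is 598.179, so I calculate 570.148 for the dithiol, 568.132 for the disulfide and 536.160 for the dibenzothiophene. If sulfur loss in the source seems possible, I will request elemental sulfur analysis.

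Second, I can reopen the NMR file now and locate the protons next to the biaryl bond, split by 2 Hz at most. Bay protons in the closed compound should fall around the middle of the δ 8–9 range in CDCl₃. Phenanthrene has its own downfield protons, so I must check the couplings and use similarly substituted references.

Third, I will try borohydride on a little material. Reversible thiol formation would support the label, while a dibenzothiophene should come through untouched.

If we need firm proof, we can make a reference from dibenzothiophene by 2,8-dibromination, Miyaura borylation and Suzuki coupling with 9-bromophenanthrene, then overlay the spectra.

The closure is too little explored for me to reject the vial untested. If the disulfide is confirmed, I will proceed. If there is one sulfur, I will ask for a new batch, trying cooler or briefer heating with the sulfur count monitored.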